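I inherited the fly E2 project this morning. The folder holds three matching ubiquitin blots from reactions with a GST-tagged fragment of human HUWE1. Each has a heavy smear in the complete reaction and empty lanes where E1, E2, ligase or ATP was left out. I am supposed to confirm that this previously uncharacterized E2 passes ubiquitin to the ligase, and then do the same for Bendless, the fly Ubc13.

What do those empty lanes tell me? Only that the reaction needs each preparation. Truncated GST-HUWE1 can smear with an E2 variant that has no catalytic cysteine, despite a clean no-E2 lane. Support for that is slim, but no number of repeats would reveal whether it is happening here.

So my priority is a cysteine-to-alanine E2, purified identically, folded and unchargeable. Serine won't do, because it can still take ubiquitin. I'll run the mutant beside an equal amount of wild type and blot reduced samples.

I also need to see the thioester itself. I'll incubate E2 with E1, ubiquitin and Mg-ATP for up to ten minutes, then look for a nonreducing gel shift of about 8.5 kDa that reduction erases.

Charging plus a cysteine-dependent smear lets me write "transfer." If the mutant smears too, the question stays open, and I'll follow discharge of purified, charged E2 onto HUWE1 without E1.

Bendless gets charged without Uev1a, then assayed with ligase both with and without it. I won't call it inactive before checking for monoubiquitination and free chains.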